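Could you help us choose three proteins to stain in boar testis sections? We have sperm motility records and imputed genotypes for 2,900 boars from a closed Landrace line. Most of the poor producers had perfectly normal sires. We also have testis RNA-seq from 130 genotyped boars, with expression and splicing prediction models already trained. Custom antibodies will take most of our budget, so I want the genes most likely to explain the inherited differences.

Normal sires with poor sons hint at recessive loci, which an additive shortlist can miss. Run mixed-model scans coding genotypes 0/1/2, 1/0/0 and 0/0/1. Keep each variant's more significant recessive result, reversing the sign for 1/0/0. Where recessive peaks are stronger, give those statistics, unthresholded, to both S-PrediXcan and coloc. Your dosage-trained models remain usable, because an allele can shift splicing with each copy yet harm only homozygotes. Order antibodies for Bonferroni-significant genes with PP.H4 above 0.8. This approximation is lightly tested, so first check for inflation away from peaks.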